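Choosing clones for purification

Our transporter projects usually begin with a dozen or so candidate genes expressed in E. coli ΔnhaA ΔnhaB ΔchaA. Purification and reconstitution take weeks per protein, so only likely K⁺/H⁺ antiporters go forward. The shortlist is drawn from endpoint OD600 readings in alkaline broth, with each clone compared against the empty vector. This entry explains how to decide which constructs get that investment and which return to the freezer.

Most people would first try broth with the usual 87 mM KCl, raising the pH until the vector control stops growing. That can produce the wrong shortlist. The added potassium lets inactive clones grow at pH 8.0, and by pH 8.5, where the control fails, useful clones may fail with it.

1. **Omit KCl and select at pH 8.0.** Per litre, combine 10 g tryptone, 5 g yeast extract and 23.8 g HEPES free acid, and titrate with Tris base. The ingredients supply enough potassium for rescue. Prepare a pH 7.0 version too.
2. **Keep out NaCl, NaOH and KOH.** They introduce cations that confuse the selection.
3. **Include three controls.** Empty vector shows background growth, a known K⁺/H⁺ antiporter shows that rescue is possible, and a Na⁺(Li⁺)-only antiporter exposes rescue by contaminating sodium.
4. **Preculture at pH 7.0 without KCl to OD600 1.0.** Inoculate both media at 1%, so that all clones start alike.
5. **Read OD600 after 24 hours at 37 °C.** Earlier readings may reject clones with a long lag.
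6. **Validate before choosing.** Every strain must grow at pH 7.0. At pH 8.0, the positive must be the only control that grows. Otherwise, test small increments between pH 7.5 and 8.5 and adopt the gentlest that separates the controls, since trace cations differ between lots.
7. **Retest failures with 87 mM KCl before shelving them.** These conditions have been established for very few proteins, and one with low affinity may need more potassium. Look for growth beyond that of the vector.
8. **Confirm rescuers before purifying them.** Growth is indirect evidence, so advance the clones whose everted vesicles show acridine orange dequenching with sodium-free KCl.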